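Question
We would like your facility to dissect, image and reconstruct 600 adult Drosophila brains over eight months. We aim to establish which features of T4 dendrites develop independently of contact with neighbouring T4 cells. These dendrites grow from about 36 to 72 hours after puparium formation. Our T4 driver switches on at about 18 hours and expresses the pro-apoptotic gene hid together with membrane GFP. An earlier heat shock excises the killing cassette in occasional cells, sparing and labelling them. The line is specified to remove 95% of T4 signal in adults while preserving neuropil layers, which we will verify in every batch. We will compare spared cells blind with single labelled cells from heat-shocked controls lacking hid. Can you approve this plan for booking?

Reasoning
The inference requires spared dendrites to have grown without T4 neighbours between 36 and 72 hours. The specification establishes only that most neighbours are absent in adults.

Several possible objections are already reasonably covered. Heat shock and membrane GFP are shared with controls. Excision precedes driver onset, so spared cells should escape hid exposure. Gross tissue collapse would appear in the layer checks. Excision in a progenitor could spare adjacent sisters, but both would be labelled and recognisable during reconstruction.

The killing step is less secure. Driver onset at 18 hours starts a sequence in which Hid must accumulate, overcome apoptosis inhibitors and activate caspases, after which glia must clear the remains. Eighteen hours could suffice, but sensitivity to Hid varies with cell state and survival signalling. Until a doomed cell dies, it remains a neighbour with a membrane capable of contact. Death at 30 hours and death at 80 hours could both yield 95% signal loss and preserved adult layers. Indeed, late death would favour that preservation, so the batch check could pass most convincingly when the manipulation is least useful.

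The resulting error would look like the desired discovery. Dendrites that developed among neighbours would resemble controls, and their features would be classified as independent of contact. Neither blinding nor 600 brains could correct this. Late killing is an unresolved risk here, and its likelihood cannot be established from the adult specification.

The construct offers an inexpensive test, because doomed cells also express membrane GFP. Their processes should be visible in pupae, although fluorescence may fade before the membrane disappears. A T4 marker independent of the driver would distinguish loss of label from loss of cells.

The full booking should not yet be approved. Book a small pupal series at about 36, 48 and 72 hours, comparing hid animals with controls using GFP and that independent marker. Release the eight months if neighbouring processes are already absent around spared cells at 36 hours. If they persist into dendrite growth, earlier or faster ablation is needed first.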